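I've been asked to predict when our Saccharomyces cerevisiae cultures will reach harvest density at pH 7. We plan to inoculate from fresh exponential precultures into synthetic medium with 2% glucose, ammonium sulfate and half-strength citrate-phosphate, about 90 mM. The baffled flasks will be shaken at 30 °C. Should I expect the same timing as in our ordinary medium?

Most people would worry about a stale inoculum, but these cells will already be dividing. What catches my eye is the quantity of something included merely to keep conditions steady. Effects too slight to notice in a dilute solution can dominate in a concentrated one. I remember that ascorbate, supplied in bulk to feed electrons to a hydrogen-producing dye, can dissolve the dye's active clumps, probably by displacing the ions that bind them.

Here the bulk additive is buffer, and I expect a late harvest that we might blame on neutral pH. Even about 35 mM citrate-phosphate causes a long lag at pH 7, though the reason isn't known.

I'll propose dropping to 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. For so little to suffice, the nitrogen must be 2.5 g/L ammonium sulfate plus 2.5 g/L urea, which keeps growth normal and offsets much of the acidification. Going entirely to urea would push pH up and risk slow growth again. I'll filter-sterilize the medium and time a pilot before booking the harvest.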